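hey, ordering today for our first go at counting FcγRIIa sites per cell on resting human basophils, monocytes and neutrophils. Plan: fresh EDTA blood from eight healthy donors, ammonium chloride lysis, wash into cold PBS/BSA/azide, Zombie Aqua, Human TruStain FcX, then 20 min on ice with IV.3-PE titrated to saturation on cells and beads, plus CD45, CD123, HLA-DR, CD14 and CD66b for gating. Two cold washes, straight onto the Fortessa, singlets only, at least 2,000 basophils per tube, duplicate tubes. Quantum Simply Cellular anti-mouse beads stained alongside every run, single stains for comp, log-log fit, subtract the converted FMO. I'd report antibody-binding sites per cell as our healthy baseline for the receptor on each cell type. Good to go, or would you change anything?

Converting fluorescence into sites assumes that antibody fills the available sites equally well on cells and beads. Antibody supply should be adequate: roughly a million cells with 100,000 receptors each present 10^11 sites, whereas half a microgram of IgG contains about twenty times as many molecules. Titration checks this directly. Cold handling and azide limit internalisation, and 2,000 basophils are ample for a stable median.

The conversion also assumes that every bound antibody sits on FcγRIIa. That is least secure on basophils, which carry about ten times as much of the closely related FcγRIIb. The protocol cannot tell us how selective IV.3 remains at saturation. That has to be measured, and the few data available suggest that it can bind IIb appreciably, which could double the basophil count while scarcely affecting monocytes or neutrophils.

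None of the planned controls would expose this. The FMO contains no IV.3, so it cannot measure misplaced IV.3. FcX limits binding through the antibody's Fc but does not prevent its antigen-binding sites from recognising IIb. The beads faithfully convert all bound antibody into sites, and duplicates repeat the same error.

Every measurement tube should therefore receive unlabelled, aglycosylated anti-FcγRIIb 2B6 after FcX, at 10 µg/mL for 15 minutes on ice, followed by IV.3-PE without a wash. Because the evidence across laboratories is mixed, compare CD19-gated B cells with and without 2B6. Any IV.3 staining should fall to near background, with monocytes unchanged.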